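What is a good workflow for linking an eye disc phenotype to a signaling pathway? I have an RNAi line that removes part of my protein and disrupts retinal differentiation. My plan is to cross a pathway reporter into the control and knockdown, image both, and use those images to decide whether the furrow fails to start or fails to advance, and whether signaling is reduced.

Compare the knockdown with and without the reporter before interpreting its signal. Weakened tissue can fail under a disturbance that controls tolerate. For example, dpp-lacZ can make a progression defect look like failed initiation, even with normal total staining. Your two groups would hide that interaction.

1. Generate four genotypes at one temperature, using siblings where possible: driver alone, with reporter, with RNAi, and with both. Look up whether the reporter duplicates regulatory DNA or interrupts a gene.

2. Score everything by Elav and furrow morphology. Record the proportion of discs with a furrow, eye field area, and Elav-positive area divided by eye field area.

3. For each measure, calculate knockdown minus control, once with the reporter and once without. If those effects differ, regard the reporter chromosome as a modifier. Extra dpp regulatory DNA might dilute Dpp autoactivation, but that is untested, and the insertion site or background could be responsible. The frequency of such interactions is unknown.

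4. Name the defect from discs lacking the reporter. Photoreceptors at the posterior midline establish initiation, while trailing edges point to poor reinitiation along the lateral margins. Try 18°C to soften the knockdown if the pattern is obscured.

5. Read Dpp activity with phospho-Mad antibody, again without the reporter. If it is normal, investigate the opposing Wingless pathway, putting any new reporter through the same comparison.

6. Ask whether disc size and mitotic counts track severity, and whether blocking apoptosis with P35 helps. Even a cell-cycle gene can affect differentiation separately from growth, although that may hold only with partial depletion.

7. Verify the reporter-free phenotype with an independent RNAi and a rescue construct.

If the reporter leaves severity unchanged, and the phenotype had room to deteriorate, your imaging plan is reasonable under those conditions. Two groups that both fail completely cannot establish this.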